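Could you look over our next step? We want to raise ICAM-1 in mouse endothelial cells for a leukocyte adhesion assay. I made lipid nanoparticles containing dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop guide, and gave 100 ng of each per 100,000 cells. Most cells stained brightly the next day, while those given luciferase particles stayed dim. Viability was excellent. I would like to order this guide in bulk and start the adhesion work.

Your 100 ng of MS2-p65-HSF1 (MPH) mRNA is about 160 times what I would start with. In excess, MPH can activate a promoter without a targeting guide. Luciferase particles contain no MPH, so your comparison cannot show that the guide works. Hold the order.

Begin near 0.8 : 0.00625 : 1 by mass for dCas9-VP64 : MPH : guide, or 80 ng, 0.6 ng and 100 ng per well. That ratio rests on limited evidence from T cell reporters, so tune it in your endothelium.

Package the RNAs separately. Fix dCas9-VP64 and guide, and step MPH from 100 ng down to 0.1 ng, plus zero. Run your guide beside a scrambled MS2-loop guide at every level, and subtract the scrambled percentage of ICAM-1-bright cells from the targeting percentage. Keep the lowest MPH dose that nearly maximises this difference while scrambled wells resemble untreated ones.

Then co-encapsulate at that ratio, titrate the total dose and check the scrambled guide again. Place the order if a reproducible difference remains, even if staining is more modest than before.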